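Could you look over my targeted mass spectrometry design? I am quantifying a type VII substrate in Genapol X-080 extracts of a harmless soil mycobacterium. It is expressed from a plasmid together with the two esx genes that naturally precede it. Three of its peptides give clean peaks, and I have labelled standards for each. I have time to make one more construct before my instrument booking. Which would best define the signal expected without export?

Make the same plasmid with both esx genes deleted, leaving the promoter, the substrate's ribosome-binding site and its entire coding region untouched.

Changing the secretion motif tyrosine to alanine is tempting, but release and detergent extractability can have different requirements. Such a mutant may vanish from the medium while its extract holds about as much substrate as wild type. Using that as your baseline would cancel nearly everything, however precise the spectrometer. Removing the pair can empty both fractions. That finding is qualitative and limited to one substrate, so run a pilot.

Measure your peptides in whole cells, culture filtrate, extract and extracted pellet from each strain. Add peptides from a cytosolic protein to track lysis and from an endogenous surface protein to verify extraction and general export. Proceed if the deletion strain lacks substrate in both filtrate and extract, while its cells contain enough to make that absence meaningful. It need not build up inside.

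Should extract peaks remain, consider chromosomal esx copies, pair-independent export or nonspecific extraction, and test a mutant of the responsible secretion system. Confirm exposure separately by staining intact bacteria.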